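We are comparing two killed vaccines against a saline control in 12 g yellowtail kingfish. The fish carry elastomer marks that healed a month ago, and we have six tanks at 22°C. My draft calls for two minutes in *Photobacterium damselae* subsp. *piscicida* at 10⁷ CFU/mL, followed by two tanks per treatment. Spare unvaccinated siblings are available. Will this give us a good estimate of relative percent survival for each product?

Probably not, because too many saline controls are likely to live. Even at your concentration, unbroken skin makes a two-minute exposure weak and unpredictable. The change that matters most is one 1–2 mm tail incision, made under anesthesia right before bathing.

1. Get the incision added to your animal ethics approval.
2. Use the siblings to confirm that it works, since it has been shown with only one isolate and without testing vaccines. Cover 10⁴–10⁷ CFU/mL with incised and intact fish, aiming for 60–80% mortality. Expect to need 10⁶–10⁷ CFU/mL after incision.
3. Incise all three treatments identically and blind, then bathe them. Plate the bath to verify its strength.
4. Give every tank a sixth of each treatment. Fish-to-fish spread is uncommon without injury, so segregation mostly adds tank variation.
5. Hold incised, sterile-bath fish both among them and on another water supply to separate spread from handling deaths.
6. Euthanize moribund fish, and run kidney culture and PCR on them and the survivors.

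For each product, report 100 × (1 − vaccinated mortality/control mortality), noting that skin-level protection may be missed.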